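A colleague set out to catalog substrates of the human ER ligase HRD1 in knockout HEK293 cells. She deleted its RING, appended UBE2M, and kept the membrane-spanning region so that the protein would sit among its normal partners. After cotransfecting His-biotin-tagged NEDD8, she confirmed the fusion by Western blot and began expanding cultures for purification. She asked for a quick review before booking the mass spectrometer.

Keeping everything but the RING is the customary choice, but it stakes the screen on a construct that may hardly transfer NEDD8. Her blot establishes expression only. In the related ligase AMFR, that architecture can lose most of the signal, whereas short CUE-containing pieces can label a substrate anchored in the membrane.

She should pause the expansion and make two additional fusions from HRD1's cytosolic tail, both excluding the RING. One should cover the smallest plausible binding segment, and the other should continue through the next interaction region. She should then compare all three against unfused HRD1, probing for overall NEDD8 conjugation and for modification of an established HRD1 substrate. Any construct failing either test should be dropped, however faithful its localization. If two pass, both deserve tandem purification and sequencing by mass spectrometry, followed by validation of hits with intact HRD1.

The winner cannot be predicted from AMFR alone. HRD1 lacks a CUE domain and recognizes some clients through its membrane region or luminal partners. Her original fusion therefore stays in the comparison, where it must demonstrate activity like the others.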